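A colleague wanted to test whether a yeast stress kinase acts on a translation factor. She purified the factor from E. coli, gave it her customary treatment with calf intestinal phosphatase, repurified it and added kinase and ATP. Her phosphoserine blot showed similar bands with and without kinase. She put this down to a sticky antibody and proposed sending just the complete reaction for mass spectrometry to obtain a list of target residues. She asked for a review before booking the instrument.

The submission needs a baseline sample from the same preparation. Bacterial kinases can phosphorylate a foreign protein on serine, threonine and tyrosine, even when it has no kinase domain, and calf intestinal phosphatase may leave that phosphate in place. Her no-kinase band could be real. If so, it could mask an increase on the blot and contribute false targets to her list. How often this happens is not established, so she should test her own material as follows.

First, she should blot the untreated factor and analyse it by mass spectrometry, searching for phosphate on all three residues. Phosphopeptides or loss of signal with phosphatase would indicate true modification. Any separate bands need separate analysis, as faster migration does not guarantee an unmodified form. If the factor proves clean, routine controls are enough.

Second, she should reserve a single batch for every comparison, since purification conditions, including phosphatase inhibitors, can alter the background.

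Third, if she keeps the dephosphorylation step, she must compare samples before and after it. Lambda phosphatase is worth trying, although even an increased dose may leave signal behind. Resistance alone is no reason to blame the antibody. She should continue removing the phosphatase before adding kinase.

Fourth, she should measure fresh incorporation, ideally with gamma-labelled radioactive ATP, alongside reactions lacking substrate, lacking kinase and containing inactive kinase. If she stays with blots, she should use unsaturated signals to calculate:

Increase = (phospho-signal / factor amount) with kinase − (phospho-signal / factor amount) without kinase.

The increase must be reproducible and depend on ATP and active kinase.

Last, she should map the baseline and reacted samples together, assign only new or increased sites to her kinase, and confirm that mutating them lowers fresh labelling. Uncovered regions should be reported as unknown. Sites already present are not evidence of regulation in yeast, even if they match predicted motifs.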